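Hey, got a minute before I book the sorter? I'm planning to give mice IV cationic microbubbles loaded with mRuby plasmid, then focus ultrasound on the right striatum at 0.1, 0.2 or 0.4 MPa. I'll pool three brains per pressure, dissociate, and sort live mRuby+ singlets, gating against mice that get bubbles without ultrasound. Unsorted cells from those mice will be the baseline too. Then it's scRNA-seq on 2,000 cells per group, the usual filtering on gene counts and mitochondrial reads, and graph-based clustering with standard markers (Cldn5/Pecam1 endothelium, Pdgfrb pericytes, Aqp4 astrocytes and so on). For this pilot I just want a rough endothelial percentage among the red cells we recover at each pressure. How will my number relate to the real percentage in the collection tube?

Clustering assigns identity from many genes at once, and brain endothelium is very distinctive. Cldn5 and Pecam1 come with Flt1, Slc2a1 and plenty of others, so a cell that drops a marker still lands in the right cluster. Could misassignment distort the percentages across pressures? A sizeable fraction of cells would have to be ambiguous, and the main candidates are endothelial cells with attached pericyte material, which should be a small minority after singlet gating and filtering. With the same labels applied to every group, that might shift things by a few points, too little to matter for a rough figure.

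So your number should be a reasonable estimate of the endothelial percentage in each tube. With around 2,000 cells, sampling error is roughly two percentage points either way at 95% confidence, or about three if only half survive filtering. Cluster the samples together, divide endothelial cells by all retained cells in each red sample, and report one pooled value per pressure. Go ahead and book the sorter.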